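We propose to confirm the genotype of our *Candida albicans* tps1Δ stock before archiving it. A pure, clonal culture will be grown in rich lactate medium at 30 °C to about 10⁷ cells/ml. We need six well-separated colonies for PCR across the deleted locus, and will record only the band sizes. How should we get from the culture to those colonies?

Review: Thinning out this culture means moving live cells into a new liquid, and such routine steps can injure them. One engineered human line, for instance, develops membrane blebs merely on resuspension in fresh medium, probably owing to an unintended mutation. Likewise, this yeast mutant loses viability in phosphate-buffered saline (PBS), apparently through hypoosmotic shock. That distorts survival assays, even normalized ones, because losses may differ between treatments.

To mislead you, however, the deaths must affect something you record. You want only the genotype of a clone, and the survivors carry the same deletion as the cells that die.

Ordinary PBS will do. Make four serial transfers of 100 µl into 900 µl, spread 100 µl from each of the last three tubes, and pick six colonies from whichever plate has them well separated.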